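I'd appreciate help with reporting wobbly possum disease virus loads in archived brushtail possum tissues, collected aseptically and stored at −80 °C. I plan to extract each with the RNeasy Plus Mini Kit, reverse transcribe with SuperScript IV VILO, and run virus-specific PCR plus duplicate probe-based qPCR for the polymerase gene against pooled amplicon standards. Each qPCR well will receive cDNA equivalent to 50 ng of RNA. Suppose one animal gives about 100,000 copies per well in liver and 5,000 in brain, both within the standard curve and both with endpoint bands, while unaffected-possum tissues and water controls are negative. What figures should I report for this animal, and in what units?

The standard curve converts each Cq into target copies per well. Each well represents 50 ng of RNA, so multiplying the mean of the duplicates by 20 gives copies per microgram.

Could carryover of viral RNA or amplicons account for these signals? Contamination widespread enough to matter should also appear in the unaffected tissues or water controls, and those are negative. Stray contamination also usually gives late, erratic amplification, whereas even your brain sample has thousands of copies per well. The results can be taken as real.

Report **2 × 10⁶ copies per µg of total RNA for liver and 1 × 10⁵ copies per µg for brain**, or 6.3 and 5.0 log₁₀ copies per µg. The liver load is therefore about 20 times the brain load per unit of RNA. Describe these as polymerase gene cDNA copies measured against amplicon standards, and state that both tissues were positive by endpoint PCR and fell within the quantifiable range.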